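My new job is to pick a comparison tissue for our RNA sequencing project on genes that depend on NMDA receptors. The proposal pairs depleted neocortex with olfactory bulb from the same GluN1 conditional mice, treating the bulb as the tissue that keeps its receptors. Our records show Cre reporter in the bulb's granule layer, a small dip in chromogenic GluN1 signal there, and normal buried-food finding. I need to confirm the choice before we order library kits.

The reporter is what bothers me. Had Cre never been active there, I would worry much less. As it is, that small dip could mean many fully deleted cells tucked between stained ones, since color development is nonlinear. Finding food may need only the cells that escaped. Hidden loss can reach about half, though the basis for that is narrow and hippocampal. Anything close would spoil our comparison.

So recordings come before kits. I want granule cells from several mutants and floxed littermates at harvest age, held around −77 mV without magnesium, in 15 µM glycine plus GABA blockers. Once I see clear spontaneous events, I'll add 20 µM NBQX. If everything was fast and now disappears, I tally a negative. If slow events linger until I add 50 µM D-AP5, I tally a positive. The littermates should be almost uniformly positive, which will also show whether the assay works in this cell type.

I'll bring the team the negative share, the animal count and a binomial interval adjusted for clustering. If many cells lack synaptic NMDA currents, we need another comparison tissue.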